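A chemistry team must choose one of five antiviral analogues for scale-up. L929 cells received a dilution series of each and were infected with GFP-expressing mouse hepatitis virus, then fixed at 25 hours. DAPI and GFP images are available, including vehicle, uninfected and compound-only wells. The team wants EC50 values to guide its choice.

**1. Most people would first fit curves to the percentage of green cells. What would that miss?**

This virus fuses and kills cells, and dying cells quickly lose GFP. By 25 hours, some attached syncytia may be dark, so their nuclei count as uninfected. Vehicle wells probably lose the most signal, which can inflate EC50 values.

**2. What should be fitted instead?**

Find syncytia from DAPI alone by merging closely spaced nuclei. Choose distance and size cutoffs that recover hand-marked syncytia but almost nothing in equally dense uninfected wells. Score the fraction of nuclei in a GFP region or a syncytium, counting each once. Then fit inhibition, 100 × (vehicle − treated) / (vehicle − uninfected), using same-plate control means.

**3. What should accompany the ranking?**

Report GFP area, syncytium count and area, and cell number. A good candidate reduces fluorescence and fusion, preserves cells and causes no clumping on its own. The size of the bias is not established, so overlay the masks and check the share of dark syncytia at each dose.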